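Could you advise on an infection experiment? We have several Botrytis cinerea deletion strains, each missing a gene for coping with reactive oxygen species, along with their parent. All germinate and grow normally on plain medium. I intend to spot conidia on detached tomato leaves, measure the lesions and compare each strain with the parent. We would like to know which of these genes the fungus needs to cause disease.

Add more hosts before you start. Detached tomato leaves can largely hide defects that such mutants show elsewhere, so you could wrongly dismiss a useful gene.

Inoculate all strains simultaneously on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis leaves, using ungerminated conidia at 100,000/mL. Allow three runs, five plants per host and at least three inoculations per plant and strain.

At 48–60 hours, record the fraction of inoculations forming lesions. Subtract droplet area from infected area and divide by the parent's mean for that host and run. Fit strain, host and strain × host, accounting for run and plant. If the interaction is supported, report each host separately.

Next, compare wild-type Arabidopsis with a line impaired in activating the oxidase RBOHD. Divide the mutant/parent ratio on impaired plants by that on normal plants. A confidence interval above one supports a role for host oxidants.

Evidence for the host ranking is limited, and detachment could explain it. You can check by comparing attached and detached tomato leaves.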